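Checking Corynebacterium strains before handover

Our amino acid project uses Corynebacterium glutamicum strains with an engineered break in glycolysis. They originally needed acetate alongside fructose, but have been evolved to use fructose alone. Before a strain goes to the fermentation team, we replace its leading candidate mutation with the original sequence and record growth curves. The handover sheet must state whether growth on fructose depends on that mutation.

1. Keep fructose out of recovery plates, stocks and precultures. Fructose plus acetate permits growth, but can also favor new mutants that regain better fructose use. These survive washing and make a required mutation look unnecessary.
2. Pair acetate with another substrate that enters above the break, comparing candidates such as ribose and gluconate. Neither is validated here, and either might reward the same bypass. Keep the medium that supports both strains, preserves the parent's phenotype, and gives the least escape on fructose.
3. Start about eight precultures from separate verified colonies, because wells filled from one tube share its mutants. Treat the evolved parent identically.
4. Wash three times in carbon-free medium to limit carryover, then inoculate fructose medium. Include acetate-supplemented wells to show that the cells are alive.
5. Plot each culture for at least five days, since averages conceal erratic growth.
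6. Sequence the entire gene in any growing revertant, because a different substitution can do the same job. If it is unchanged, retest isolates and sequence their genomes.
7. Report support for dependence when the parent grows consistently and viable revertants do not.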